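A hasty reader of compression data would say that a softer heat-set legume gel has a weaker protein network. Its stiffness under tiny deformations may be unchanged, however. The softness probably comes from trapped air, which heating expands into voids.

Protein mapping on DNA invites a similar error. A pile of sequence reads after antibody capture suggests abundant protein, but certain sites contribute extra DNA from the outset, probably because they fragment readily. In each case, the sample's physical condition leaks into a measure of something else.

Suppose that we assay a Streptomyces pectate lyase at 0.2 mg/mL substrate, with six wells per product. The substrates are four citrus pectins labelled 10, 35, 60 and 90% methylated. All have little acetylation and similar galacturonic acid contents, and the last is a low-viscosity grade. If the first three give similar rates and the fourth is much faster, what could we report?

The whole trend would rest on one sample that is unusual in two ways. Whenever both can influence the readout, the effect of the overlooked one gets assigned to the other. Low viscosity suggests short chains, which here take the place of the voids or the easily released DNA. Lyase rates often rise as pectins get shorter, so "prefers high methylation" could be false.

Report only that the fourth product reacts faster. Chain length can be a stronger predictor than methylation, although the relationship is correlational and must be estimated for each enzyme. To go further:

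1. Measure size by size-exclusion chromatography, looking for broad or low-mass peaks.
2. Check the labels by measuring galacturonic acid and the methanol freed by saponification.
3. Compare only products of similar size, or expand to about fifteen and fit size and methylation together. Replicate wells are not extra substrates.
4. Run long, size-matched pectins from 0.01 to 2 mg/mL, since methylation often affects Km much more than Vmax and a preference can vanish or reverse. Report Km and Vmax/Km.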